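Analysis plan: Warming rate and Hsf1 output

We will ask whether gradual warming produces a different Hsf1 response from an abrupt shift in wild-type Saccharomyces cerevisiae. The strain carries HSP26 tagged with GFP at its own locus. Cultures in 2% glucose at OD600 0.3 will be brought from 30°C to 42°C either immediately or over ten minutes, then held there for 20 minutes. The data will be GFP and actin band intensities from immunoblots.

We first considered whether one reporter is enough. It may not be when a project spans different stresses. Tagged Hsp26 and Btn2 can reveal glucose starvation but miss peroxide, whereas lacZ driven by a synthetic heat shock element can behave the other way around. Such projects must build both types and qualify them stress by stress, without making one confirm the other. Here, both treatments are heat, applied to well-fed exponential cells, and any of these reporters should serve. We will proceed with Hsp26-GFP alone.

1. Each independent culture will be divided into abrupt, gradual and mock portions. The mock will undergo the same transfers while remaining at 30°C, and starts will be staggered so that all portions are harvested together.

2. We will record density at harvest and require OD600 0.2-0.8. Denser cultures respond less to heat, and stationary cells have high basal Hsp26.

3. Portions from one culture will share a blot. We will subtract background and divide GFP by actin, using exposures within the linear range.

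4. Fold induction will be the normalized heated signal divided by the normalized mock signal. If the mock band is too faint to quantify, we will report normalized signals instead.

5. Because experience with these reporters is mixed across laboratories, we will verify that the abrupt shift reproducibly induces our strain before interpreting the comparison.

6. For each culture, we will calculate log2(gradual signal/abrupt signal). We will report the mean and its 95% confidence interval, treating cultures as the replicates.

7. We will describe the outcome as a difference in Hsp26 induction, noting that the ramp adds time above 30°C. Since HSP26 also receives input from Msn2, attributing a difference specifically to Hsf1 will require repeating the comparison with the promoter's heat shock elements mutated.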